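Dear colleague,

Whenever you correct one measurement with another, you assume something about how the second behaves, and your result inherits any mistake in that assumption.

People studying tendon express collagen stretch relative to its initial molecular spacing. The glycating agent methylglyoxal shrinks that spacing, so treated fibrils earn a larger percentage for arriving at the same final length as controls.

People sequencing RNA scale every gene by the sample's total reads, assuming that all keep pace with it. Many don't, and the leftover trends can manufacture correlations between genes or conceal true ones. Both groups find the trouble by inspecting the reference itself, which brings me to your project.

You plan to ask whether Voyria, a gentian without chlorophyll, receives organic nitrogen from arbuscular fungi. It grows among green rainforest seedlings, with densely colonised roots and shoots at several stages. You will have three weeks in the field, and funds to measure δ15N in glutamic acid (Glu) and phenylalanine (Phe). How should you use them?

You will be tempted to subtract Phe from Glu, trusting it as others trust initial spacing or total reads. Yet Phe doesn't keep its source's signature in fungus-fed plants. So far as it has been measured, it gains 11–20‰ over fungal material, probably because deamination removes lighter molecules, while Glu gains little or nothing. The difference would make your gentian resemble a plant living on inorganic nitrogen.

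Instead, mark replicate 2 × 2 m plots and take young, fungus-free shoots and several autotrophs from each. Keep colonised roots as a rough substitute for fungus. Work out each amino acid's enrichment over the plot's autotrophs; about 9‰ is a guide, though no threshold. Claim support for uptake if both are clearly positive and Phe rises more than Glu from root to shoot.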